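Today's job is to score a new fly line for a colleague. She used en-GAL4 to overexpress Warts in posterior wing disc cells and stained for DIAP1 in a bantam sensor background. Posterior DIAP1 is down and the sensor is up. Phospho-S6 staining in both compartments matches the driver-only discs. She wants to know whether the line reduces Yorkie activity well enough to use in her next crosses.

Can I take these two targets at face value? They become unreliable when TOR is hyperactive, because both can then drop while Yorkie's transcriptional output and binding hold. TOR inhibition causes different trouble, with Yorkie looking activated by location and phosphorylation while doing less at its targets. In either case I would need transcriptional reporters, and perhaps enhancer occupancy.

Here, though, the transgene is Warts, the Hippo pathway kinase that directly phosphorylates and inhibits Yorkie. Nobody has manipulated insulin or TOR, and the unchanged phospho-S6 fits that. DIAP1 and bantam are appropriate readouts for this experiment.

So I'll score it normally. I'll outline matching anterior and posterior pouch regions, leave out dying cells, subtract background and calculate a posterior-to-anterior ratio for each signal in each disc. Then I'll compare those ratios with the driver-only set, remembering that a brighter sensor means less bantam.

If the numbers bear out the images, I'll tell her that the line reduces Yorkie activity and she can set up her crosses.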